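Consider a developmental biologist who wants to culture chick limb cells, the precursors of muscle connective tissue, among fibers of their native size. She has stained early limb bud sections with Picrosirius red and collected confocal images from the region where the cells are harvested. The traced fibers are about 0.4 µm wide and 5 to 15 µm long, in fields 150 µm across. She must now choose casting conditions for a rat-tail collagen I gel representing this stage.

Fiber measurements arise when software follows bright ridges through an image and records their width and length. Long bundles can be cut off by the edge of the field, while very thin fibers are broadened by the optics. Here the traces are far shorter than the field, and blur would only mean that the true fibers are thinner still. The data describe a fine network.

That finding decides the recipe. Mature perimysium has bundles more than 1 µm wide and sometimes more than 60 µm long, which routine gels fail to reproduce. For such a target, one crowds the collagen with 8 kDa polyethylene glycol at 100% fractional volume occupancy, since cold gelation does less to enlarge fibers. This embryonic tissue, however, lies within the range that untreated collagen resembles, below 0.5 µm in width and up to about 20 µm in length. The conventional preparation is appropriate.

1. Record width and length distributions from several sections to serve as the reference.
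2. Chill the acid-dissolved collagen, bring it to physiological salt strength, and neutralize it to pH 7.5.
3. Dilute it with PBS to the working concentration. Equal volumes of PBS and 2.25 mg/mL collagen, for example, give about 1.1 mg/mL.
4. Mix in the cells if they are to grow inside the gel.
5. Dispense the solution and transfer it promptly to 37 °C for one hour.
6. Cover the gel with medium, and seed any cells intended for its surface.
7. Examine a cell-free gel by confocal reflectance, tracing its ridges exactly as for the sections.

Overlapping distributions support using the gel as cast, although agreement between widths near the resolution limit is only approximate. Similar fiber sizes do not establish similar density, alignment or stiffness, so each should be measured if it bears on the biological question.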